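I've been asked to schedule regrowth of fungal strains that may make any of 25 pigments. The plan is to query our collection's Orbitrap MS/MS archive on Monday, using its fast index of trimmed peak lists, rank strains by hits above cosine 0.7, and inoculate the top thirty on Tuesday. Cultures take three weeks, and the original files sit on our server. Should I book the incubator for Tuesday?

The booking depends on a ranking, and the ranking depends on comparisons made with part of the data missing. Throwing detail away probably throws away reasons to reject a match. A strain rich in other metabolites with similar main fragments could climb my list, displace a real producer, and waste three weeks. Indexed searches can badly inflate lipid counts, but I don't know whether ours does so for pigments.

I'll regard Monday's hits as nominations and recompute a random subset from the original scans. If the scores agree, Tuesday stands. If they differ, every hit needs rescoring on its full peak list, with one-to-one pairing within 0.02 Da and all peaks in the denominator. A blanket discount won't do, since pigments may lose unequal shares. I'll keep hits above 0.7 with at least three matched ions, rank the strains on those, and then confirm the incubator.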